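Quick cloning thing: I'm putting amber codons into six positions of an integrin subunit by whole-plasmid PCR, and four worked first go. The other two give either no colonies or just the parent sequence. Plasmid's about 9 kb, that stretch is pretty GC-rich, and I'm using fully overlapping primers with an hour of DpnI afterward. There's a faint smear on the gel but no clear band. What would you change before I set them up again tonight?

The PCR is probably failing on that GC-rich stretch, since you have no band and the same workflow gave you four mutants. The parental colonies are just background surviving DpnI.

Tonight, use Q5 with its GC enhancer, or Phusion in GC buffer with 3 to 5% DMSO. Put about 10 ng of template in 25 µl, denature at 98 °C for two minutes, then run 25 cycles with 15 seconds at 98 °C, an annealing gradient of 60 to 72 °C, and five minutes of extension. Include a pair that worked as a positive control. If you still get a smear, try 1 M betaine as the additive instead.

Fully overlapping primers also tend to anneal to each other, so it can help to run each in its own tube for five to ten cycles, then combine and continue. Digest with DpnI for two hours and transform highly competent cells even if the band is faint. A digested no-polymerase control will show how much parent to expect.

I'd also order backup primers today, either partially overlapping with 10 to 15 extra bases at each 3′ end, or back to back for phosphorylation and ligation. Both amplify exponentially. If those fail, assemble in a short synthetic fragment with the GC content lowered by silent changes, and sequence the whole plasmid.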